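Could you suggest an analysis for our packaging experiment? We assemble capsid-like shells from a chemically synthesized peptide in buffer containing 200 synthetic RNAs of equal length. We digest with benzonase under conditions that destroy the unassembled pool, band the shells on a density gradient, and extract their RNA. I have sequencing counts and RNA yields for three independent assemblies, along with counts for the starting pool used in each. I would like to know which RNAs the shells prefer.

Compare each RNA's share of the shell library with its share of the matching starting pool. That ratio measures preference, and you already have the data to calculate it.

A different reference is needed when shells are purified from cells. Cellular complexes can band beside them and carry RNA through digestion, so cargo must be judged against the same gradient position from capsid-free cells. Your peptide and RNAs are all synthetic. No cellular material entered the tubes, and a mock cell preparation would have nothing to correct.

1. Assign reads to the 200 RNAs, discarding ambiguous matches. Set aside RNAs with too few input reads to give a stable ratio, but keep those that are scarce only in shells, since they may be excluded from packaging.
2. Calculate counts per million (CPM) by dividing each count by the library's assigned total and multiplying by one million.
3. For each assembly, calculate enrichment as shell CPM divided by input CPM. Ranking shell counts alone would favor RNAs that were plentiful at the start.
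4. Test the raw counts in edgeR, pairing each shell sample with its input, and apply the Benjamini–Hochberg correction. Choose your cutoffs beforehand, such as an adjusted p below 0.01 and the smallest enrichment useful to you.
5. Rank the RNAs that pass, and check that all three assemblies agree in direction.
6. Confirm a few favored and disfavored RNAs by RT-qPCR, expressing each as the fraction of its input recovered. This adds information about amounts, whereas sequencing gives proportions.

Report the enriched RNAs as preferentially packaged, with packaging defined by recovery in the shell band after digestion. State the peptide-to-RNA ratio and the buffer, because competition among RNAs can change with assembly conditions.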